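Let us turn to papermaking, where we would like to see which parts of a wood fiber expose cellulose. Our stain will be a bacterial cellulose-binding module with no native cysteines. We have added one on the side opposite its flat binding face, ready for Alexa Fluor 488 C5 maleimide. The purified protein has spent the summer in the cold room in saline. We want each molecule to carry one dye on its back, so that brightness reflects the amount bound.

Imagine that you add TCEP, leave the dye in overnight and see beautiful green fibers. You wash in unlabeled module, and they dim. Have you shown where the dye is? You have only shown that something fluorescent binds. Exposed cysteines can link two molecules during storage, and if that link survives, a long incubation decorates the lysines instead. Such protein may stain perfectly well while carrying an uneven load of dye.

We guard against this in three stages, and the first matters most.

Before labeling, demonstrate that the cysteine is available. Put untreated and reduced samples side by side on nonreducing SDS-PAGE, where the dimer runs at double the mass. Try 10 mM DTT for half an hour at room temperature, changing the dose or time until the dimer has essentially vanished. Some dimers yield to this and resist TCEP. That unexplained behavior comes from a quite different protein, cytochrome b5, so you may use TCEP if its lane shows monomer. Had we chosen a module with an essential native disulfide, we might need gentler conditions.

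During labeling, move promptly. Reduce the whole preparation under your proven conditions and desalt it well, because DTT is itself a thiol. Before the cysteines can pair again, add five moles of dye per mole of protein. Allow two hours at room temperature near pH 7.4, and clear away unreacted dye. The cysteine-free parent, handled identically, should remain almost dark. A faint product sends you back to reduction and desalting, because extra dye or time invites amine labeling.

Afterward, establish number and position. Absorbance at 493 nm, divided by path length and 72,000 M⁻¹ cm⁻¹, should give about one dye per protein. Then analyze a tryptic digest by tandem mass spectrometry. Let the software place +698.099 Da, or +716.110 Da after hydrolysis, on lysines and the amino terminus as well as cysteine. Accept the stain when cysteine alone carries it.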